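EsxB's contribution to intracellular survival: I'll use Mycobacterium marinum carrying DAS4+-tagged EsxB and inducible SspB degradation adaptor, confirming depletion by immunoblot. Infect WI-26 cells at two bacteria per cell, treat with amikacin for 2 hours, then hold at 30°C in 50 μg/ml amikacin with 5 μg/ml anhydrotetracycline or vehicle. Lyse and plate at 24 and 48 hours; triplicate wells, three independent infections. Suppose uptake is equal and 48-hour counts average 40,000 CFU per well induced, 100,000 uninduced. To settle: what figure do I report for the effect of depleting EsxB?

The induced wells contain 40% of the uninduced count, a 60% reduction or 0.4 log₁₀. Equal uptake rules out a difference in entry, and both arms share the amikacin. However, only the induced arm receives anhydrotetracycline, so the comparison includes anything the inducer does by itself.

Could that be large enough to matter? Mycobacterial Tet systems are usually induced with roughly 0.05 to 0.5 μg/ml, and I am using ten to a hundred times that. Anhydrotetracycline is a weaker ribosome inhibitor than tetracycline, but it can inhibit bacterial growth at micrograms per millilitre, and it enters mammalian cells. It might also stress the WI-26 cells, and any that detach or admit amikacin would lower the counts. A 2.5-fold gap needs only about 1.3 fewer doublings over 48 hours, so partial inhibition could explain some or all of it. Loss of EsxB could plausibly produce the same gap, and the immunoblot cannot distinguish these explanations.

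I need to infect in parallel with the tagged strain lacking inducible SspB, with and without the same inducer dose, and check monolayer viability. I'll also titrate to the lowest dose that still depletes EsxB. Within each independent infection, I'll divide the induced-to-vehicle ratio of the degradation strain by that of the control. If the control ratio is 1.0, the 60% reduction stands. If it is 0.7, depletion accounts for a reduction of about 43%, and if it is 0.4, there is no detectable EsxB effect.

**I cannot yet report a figure for EsxB depletion itself.** I can report 60% fewer CFU at 48 hours with inducer treatment, but the share due to EsxB requires that control.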